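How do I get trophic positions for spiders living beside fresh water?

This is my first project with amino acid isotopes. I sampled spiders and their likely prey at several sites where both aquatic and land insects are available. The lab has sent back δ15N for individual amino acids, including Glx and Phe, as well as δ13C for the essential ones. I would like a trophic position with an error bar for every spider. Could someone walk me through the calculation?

Most people reach for TP = 1 + (Δ − β) / 7.64, where Δ is δ15N_Glx − δ15N_Phe and β is that same difference in the producers. For spiders, expect it to miss about three quarters of a trophic level. It treats every transfer as worth about 7.6‰, and the transfer into a spider looks to be worth only about 1.9‰. You can't simply swap denominators, because the earlier transfers are still full size.

The key change is to book the spider's transfer separately:

TP = 2 + (Δ − β − 1.89) / 7.64

To use this, first work out each individual's algal protein fraction, f, from your carbon data. Make sure those data show that the aquatic prey really rely on algae, and assign anything litter-based to the land side. Then calculate β = 3.4f − 8.4(1 − f), assuming C3 vegetation. Each 0.1 of error in f costs about 0.15 in TP.

Next, put your insects through the familiar equation with their own f values. Resist tuning β until they equal 2. Supposed herbivores may eat some animal food, and detritus feeders eat microbes, so you would be deleting real links.

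Then see whether your samples support a small spider step. Group them by algal, living plant or litter channel, and subtract the lowest prey's Δ from the spiders' Δ. Any consumers in between inflate the answer, so read it as a noisy maximum. If even that is far short of 7.6‰, the usual constant fits badly.

For error bars, repeatedly draw f, your measurements and the constants from their distributions and recalculate. Use standard deviations of 1.39‰ on 1.89, 0.6‰ on 7.64, 0.9‰ on 3.4 and 1.6‰ on −8.4.

Finally, look for spiders about one level above the diet-weighted prey average. Bear in mind that direct evidence for 1.89 is sparse and doesn't cover web builders. The equation also undercounts spider-on-spider predation, and the constant isn't meant for other predators or bulk nitrogen values.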